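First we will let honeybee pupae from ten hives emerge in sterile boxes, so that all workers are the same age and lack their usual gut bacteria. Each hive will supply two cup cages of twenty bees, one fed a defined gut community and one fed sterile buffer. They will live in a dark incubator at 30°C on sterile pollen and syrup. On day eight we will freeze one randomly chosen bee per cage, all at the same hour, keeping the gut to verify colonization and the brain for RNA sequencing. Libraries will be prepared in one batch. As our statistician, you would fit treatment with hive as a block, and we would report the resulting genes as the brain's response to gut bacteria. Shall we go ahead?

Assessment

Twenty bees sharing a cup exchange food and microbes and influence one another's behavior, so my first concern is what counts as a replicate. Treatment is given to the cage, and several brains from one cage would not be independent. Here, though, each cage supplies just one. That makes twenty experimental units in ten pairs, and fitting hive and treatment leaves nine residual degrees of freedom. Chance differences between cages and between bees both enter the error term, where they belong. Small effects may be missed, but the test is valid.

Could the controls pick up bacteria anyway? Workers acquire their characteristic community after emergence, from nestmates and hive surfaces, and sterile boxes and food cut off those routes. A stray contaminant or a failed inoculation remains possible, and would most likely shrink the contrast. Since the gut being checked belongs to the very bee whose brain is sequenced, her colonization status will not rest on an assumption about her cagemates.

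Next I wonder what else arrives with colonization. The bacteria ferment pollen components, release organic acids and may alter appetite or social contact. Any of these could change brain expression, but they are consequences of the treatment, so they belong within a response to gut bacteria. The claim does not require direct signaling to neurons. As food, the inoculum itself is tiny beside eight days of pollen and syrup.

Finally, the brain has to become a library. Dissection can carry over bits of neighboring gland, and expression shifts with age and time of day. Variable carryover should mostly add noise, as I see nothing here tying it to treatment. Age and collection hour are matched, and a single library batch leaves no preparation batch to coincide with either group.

Yet age matters to a bee's brain largely because she progresses from nursing to foraging. Does equal age guarantee an equal stage? Nothing in these rearing conditions settles that, and the answer comes only from experiment, where the evidence is still thin. Even in darkness, some workers turn forager-like by day eight, with lighter bodies, shrunken hypopharyngeal glands and distinct cuticular hydrocarbons. Far more brain genes can track that state than track colonization. Random sampling evens this out on average, but your particular twenty brains could easily be lopsided, burying the response or lending it genes that reflect maturation.

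So please add a classification step before sequencing. Freeze several random bees per cage, compare their hydrocarbon profiles with those of hive nurses and foragers, and corroborate the labels with glands and weights. Balance the chosen brains by state, and I will fit treatment, state and hive. If bacteria prove to alter state itself, keep the selection random and I will report both adjusted and unadjusted effects. I expect this to make the list more trustworthy, though subtle responses may still escape us.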